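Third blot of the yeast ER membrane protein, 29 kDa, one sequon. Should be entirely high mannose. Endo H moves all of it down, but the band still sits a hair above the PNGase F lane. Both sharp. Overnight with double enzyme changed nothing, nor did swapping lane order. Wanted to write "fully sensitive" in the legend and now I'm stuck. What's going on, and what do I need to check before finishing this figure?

This is almost certainly the normal result, and you can write "fully sensitive". Endo H cuts within the glycan core and leaves one GlcNAc on the asparagine, whereas PNGase F removes the whole glycan and converts that asparagine to aspartate. The products therefore differ by about 200 Da and one charge, which can be enough to show as a slight offset between sharp bands at 29 kDa.

Sensitivity is judged by whether anything remains at the untreated position. With only one sequon, a resistant molecule wouldn't move at all, and all of yours move. Your overnight digest and lane swap have also dealt with incomplete digestion and gel position, so the figure needs no further experiments.

Show the untreated, Endo H and PNGase F lanes together, and look at a longer exposure you already have to confirm that the untreated position is clear. For the legend, you could use: "The protein is fully sensitive to Endo H. The slightly slower migration relative to the PNGase F product is consistent with the single GlcNAc retained after Endo H cleavage."

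If a reviewer presses the point, heat-inactivate both digests and match their final buffers before loading, since the salts and NP-40 can also nudge mobility. Don't try to close the gap by adding PNGase F after Endo H, because it removes a lone GlcNAc very poorly.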